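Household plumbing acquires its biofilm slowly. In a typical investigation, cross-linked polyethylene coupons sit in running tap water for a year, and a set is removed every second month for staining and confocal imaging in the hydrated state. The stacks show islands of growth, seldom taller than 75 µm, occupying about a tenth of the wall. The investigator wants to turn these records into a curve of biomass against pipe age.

Inspect cross-sections of the largest islands, and measure cells or ATP on the same coupons, before interpreting any biovolume curve. Modest coverage still packs cells into dense clusters whose interiors may remain unstained. The curve can then flatten while the population grows severalfold, even by an order of magnitude.

At each age, cut the coupons in two. View one piece in XZ and YZ, since a projection makes a shell look solid. Give its partner about three minutes of sonication in filtered, dechlorinated water, and pool this liquid with the scrapings and rinse. Count cells by flow cytometry, and subtract ATP in a 0.1 µm filtrate from total ATP to obtain the intracellular amount. Scale each concentration by liquid volume over sampled area.

When shells accompany level biovolume and rising assays, draw the growth curve from the assays and present biovolume as a minimum. When islands stain throughout, biovolume remains useful. Poor dye entry is a likely but unproven cause of shells, so test whether stronger staining improves agreement with your counts.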